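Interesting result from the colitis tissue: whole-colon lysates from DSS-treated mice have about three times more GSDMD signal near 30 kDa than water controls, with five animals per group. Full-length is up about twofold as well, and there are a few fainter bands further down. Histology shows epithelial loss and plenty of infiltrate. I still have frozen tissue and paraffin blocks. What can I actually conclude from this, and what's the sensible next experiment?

You can conclude that DSS colons contain more GSDMD, including an approximately 30 kDa fragment. You can't yet say that this is the active N-terminal fragment, that cleavage is more efficient, which cells are responsible, or that pyroptosis is occurring.

A threefold rise in fragment against a twofold rise in full-length is only about 1.5-fold in the ratio, so calculate that for each mouse using unsaturated exposures and show all the points. You are also comparing different cell populations. Infiltrating myeloid cells carry plenty of GSDMD and could explain much of both increases, although epithelial induction is plausible too. Normalise to total protein, since housekeeping proteins can shift with tissue composition.

I'd first confirm the band by reblotting the frozen tissue with an antibody specific for cleaved mouse GSDMD. Run LPS plus nigericin-treated mouse macrophages alongside, and knockout tissue if you can borrow some. Quantify only the band that lines up with the macrophage fragment, since a nearby band could be a different cleavage product. Homogenise cold with protease inhibitors and denature promptly, because inflamed colon is rich in proteases. The lower bands could be degradation, nonspecific binding or inactivating caspase-3 cleavage, depending on your epitope, so I wouldn't interpret them yet. Blotting for cleaved caspase-1 and mature IL-1β would support inflammasome involvement.

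The most informative next experiment is to stain your paraffin sections for cleaved GSDMD with EpCAM and CD45, which separates epithelium from infiltrate. Use an antibody validated for paraffin, score blind, and compare ulcers with surviving crypts, expressing positives per cell in each compartment.

If the staining is unconvincing, blot EDTA-stripped epithelium and lamina propria separately from a fresh cohort, including an earlier point around day three, before much epithelium is lost. Showing that GSDMD drives the colitis would take knockouts with littermate controls, which is worth considering once you know the cell type.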